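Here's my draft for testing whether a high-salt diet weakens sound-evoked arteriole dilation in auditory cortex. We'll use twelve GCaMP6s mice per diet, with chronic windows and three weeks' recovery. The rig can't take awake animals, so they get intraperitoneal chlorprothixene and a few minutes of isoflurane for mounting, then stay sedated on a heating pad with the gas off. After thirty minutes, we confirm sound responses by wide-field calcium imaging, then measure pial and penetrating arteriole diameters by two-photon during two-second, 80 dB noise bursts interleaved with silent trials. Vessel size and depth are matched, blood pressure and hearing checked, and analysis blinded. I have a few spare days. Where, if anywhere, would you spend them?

Matching vessel size and depth removes the obvious anatomical differences between diets, and the hearing checks guard against one group receiving a weaker effective stimulus. Silent trials account for spontaneous vasomotion, and three weeks is a reasonable recovery from surgery. Isoflurane dilates cerebral vessels, but a few minutes of exposure followed by thirty minutes off the gas should leave little behind.

Chlorprothixene, however, is present throughout. Besides dopamine receptors, it blocks alpha-1 adrenergic, serotonin, histamine and muscarinic receptors, several of which help set arteriolar tone or shape evoked dilation. Your confirmation step shows that neurons respond to sound, whereas your endpoint depends on vessels responding to those neurons. Calcium signals could look healthy while the arterioles are already relaxed or poorly responsive, although findings on this effect of chlorprothixene vary from lab to lab. Normal blood pressure would not exclude that local effect. If control dilation is nearly absent, salt has nothing to weaken, and twenty-four mice could yield a misleading null.

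Giving both groups the same drug does not fully protect you either. High salt can alter sympathetic and endothelial regulation, so the two groups may rely to different degrees on the pathways being blocked. That is a risk rather than a certainty, and a few days cannot settle it, so the eventual conclusion will apply to sedated mice. What a few days can settle is whether this preparation gives a dilation large enough to study, which nothing in the draft yet establishes.

I would spend the time on three or four normal-diet mice with healed windows, running the exact sedation and sound protocol and measuring diameters in both vessel types. If sound produces repeatable dilation well above the silent trials, large enough that a partial loss would be detectable with twelve mice per diet, proceed unchanged. If calcium responses are present but dilation is small or absent, hold the main experiment and switch to another regimen, such as a fentanyl, midazolam and medetomidine combination, requiring it to pass the same test first.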